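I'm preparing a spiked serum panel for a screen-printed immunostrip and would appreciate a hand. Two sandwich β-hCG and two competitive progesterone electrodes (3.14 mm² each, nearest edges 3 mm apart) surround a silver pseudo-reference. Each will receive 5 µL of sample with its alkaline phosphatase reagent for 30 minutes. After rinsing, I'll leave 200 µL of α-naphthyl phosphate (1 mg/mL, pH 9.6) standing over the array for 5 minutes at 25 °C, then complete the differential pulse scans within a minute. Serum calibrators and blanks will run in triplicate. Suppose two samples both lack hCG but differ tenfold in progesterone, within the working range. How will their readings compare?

I'll start with the bound enzyme. Without hCG, no sandwich forms, so those electrodes carry only background label. On the competitive electrodes, more progesterone means less bound phosphatase and less α-naphthol.

My concern is the shared drop, since naphthol from a busy progesterone electrode could reach an hCG electrode and mimic a positive. Taking a diffusion coefficient of roughly 7 × 10⁻⁶ cm²/s and six minutes in total, I get a typical travel distance, √(2Dt), of about 0.7 mm. The 3 mm gap is over four times that, leaving well under 0.1% of the source concentration at the neighbour. Appreciable diffusive crosstalk would need tens of minutes. Flow could carry product further, but a shallow drop left standing at 25 °C is unlikely to move enough to matter. The 5 µL incubation drops should also stay separate at this spacing.

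I therefore expect both samples to give blank-level hCG readings, indistinguishable from each other. The sample with tenfold more progesterone will give a clearly smaller peak on both progesterone electrodes. The currents need not differ tenfold, because the competition curve is sigmoidal, but the serum calibration should return about a tenfold concentration difference.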